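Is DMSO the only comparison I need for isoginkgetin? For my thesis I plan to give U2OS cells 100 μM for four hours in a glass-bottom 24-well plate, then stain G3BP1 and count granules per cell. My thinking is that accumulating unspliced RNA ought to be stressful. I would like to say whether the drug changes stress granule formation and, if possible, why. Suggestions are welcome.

You also need both groups with arsenite, at 0.25 mM for the final 30 minutes. At your dose and time, isoginkgetin nearly abolishes arsenite-induced granules in U2OS cells. Comparing unstressed wells would hide that completely. Score granule area and percentage positive, and include shorter pretreatments. Should the drug alone give puncta, check eIF3b, eIF4B, RPS6 and responses to cycloheximide and ISRIB before calling them stress granules, since madrasin produces convincing imitations.

As for why, granules assemble around untranslated mRNA, and the likely explanation is that too little mRNA reaches the cytoplasm. That has been only partly tested. Isoginkgetin could instead be affecting translation or condensation itself. Pladienolide B (0.5 μM, 24 hours) and SF3B1 knockdown also reduce granules, and either makes a useful confirmation, together with thapsigargin as another stressor. They won't prove that isoginkgetin acts through splicing, though.

The unsettled mechanism affects your wording and leaves the design unchanged. Run the four conditions, report the suppression you measure, and offer mRNA shortage as the probable explanation.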